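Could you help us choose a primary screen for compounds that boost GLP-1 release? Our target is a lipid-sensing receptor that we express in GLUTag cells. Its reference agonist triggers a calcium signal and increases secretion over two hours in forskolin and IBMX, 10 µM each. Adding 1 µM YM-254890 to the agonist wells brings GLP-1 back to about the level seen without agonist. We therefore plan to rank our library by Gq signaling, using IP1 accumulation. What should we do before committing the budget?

First retest the link to Gq, with phorbol 12-myristate 13-acetate (PMA) as the stimulus. YM-254890 lowers forskolin/IBMX-driven release from GLUTag cells even without your receptor. Losing a third of overall secretion would cancel a fully intact 50% boost, so you could be about to screen the wrong pathway. Cutting the dose will not help enough, because suppression persists at 100 nM.

1. Replace forskolin/IBMX with 300 nM PMA for two hours in 1 mM glucose. PMA activates protein kinase C downstream of Gq. Expect roughly fourfold stimulation, which YM does not detectably reduce.

2. Titrate YM against your agonist's calcium signal, starting near 100 nM with 15–30 minutes of pretreatment. Take the lowest dose giving near-maximal block, and check that 15 mM KCl still raises calcium normally.

3. In receptor-expressing and control cells, measure basal, PMA-only and PMA-plus-agonist secretion, each with vehicle and with YM. Proceed only if YM spares the PMA-only response.

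4. Make sure the agonist's effect is visible under PMA. If it is lost, pilot 50 mM KCl, which largely escapes suppression but is less well tested. An effect seen only with forskolin/IBMX leaves the pathway provisional until you confirm it genetically.

5. Within the vehicle and YM groups separately, calculate effect = 100 × (secretion with PMA and agonist / secretion with PMA only − 1). Compare across independent experiments and inspect the raw values, since ratios cannot fully repair a heavily suppressed response.

6. Test Gi/o alongside, using 100 ng/mL pertussis toxin overnight and inhibition by 1 µM somatostatin as the positive control. Forskolin/IBMX is fine for this arm because the toxin spares its response.

If YM shrinks the boost, IP1 is a reasonable primary screen. If the boost survives verified blockade, IP1 could rank compounds by a signal that does not drive release. Either way, confirm hits by measuring GLP-1 itself.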